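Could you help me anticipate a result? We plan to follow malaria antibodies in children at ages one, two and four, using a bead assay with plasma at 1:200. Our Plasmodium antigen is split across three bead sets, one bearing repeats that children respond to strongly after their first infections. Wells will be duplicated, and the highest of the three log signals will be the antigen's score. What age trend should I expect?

You are tracking a composite through its strongest part, and that part gets a head start. Whenever an early leader levels off, the top reading stays put, however much the trailing parts gain beneath it.

Your repeat beads may be near their limit by age one. I would therefore suspect a high, shallow curve that understates the antibodies acquired to the other two regions. That is an extrapolation from limited bacterial array evidence, so it needs checking on beads.

Seeing the repeats win every time won't settle it. Correlate the bead sets pairwise over time within each child, averaging across pairs and children because three visits give noisy estimates. Then plot each set by age and check the raw fluorescence for saturation. If the repeats are flat while the others rise, use the mean of all three log signals, repeats included.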